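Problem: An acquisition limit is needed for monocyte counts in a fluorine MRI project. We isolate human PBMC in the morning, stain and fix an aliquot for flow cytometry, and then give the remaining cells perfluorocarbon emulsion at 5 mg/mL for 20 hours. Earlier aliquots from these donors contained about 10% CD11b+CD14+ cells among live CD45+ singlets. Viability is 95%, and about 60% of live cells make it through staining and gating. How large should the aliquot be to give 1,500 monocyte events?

Use the ordinary calculation, based on the 10% frequency you already have.

Monocyte counts need a large extra allowance when PBMC are analyzed after a night in perfluorocarbon emulsion. The measured CD11b+CD14+ fraction can then be roughly a tenth of that in matched unlabeled cultures, or less, even with good viability. Your aliquot is stained and fixed before any emulsion is added, so labeling cannot affect it and no such allowance is needed.

1. Divide the target by the expected frequency. You need 1,500 / 0.10 = 15,000 live CD45+ singlets.
2. Add your usual margin for variation between blood draws. Doubling to 30,000 events covers a sample with only 5% monocytes.
3. Allow for dead cells and handling losses. The aliquot must contain at least 30,000 / (0.95 × 0.60), or about 53,000 cells. Rounding up to 100,000 is convenient, and you can use more if your staining protocol calls for a larger pellet.
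4. Stain with a viability dye that tolerates fixation and with antibodies against CD45, CD11b and CD14. Wash and fix as usual, and set aside separate cells for your normal controls.
5. Gate on singlets, live cells, CD45+ cells and finally CD11b+CD14+ cells. Stop acquisition at 1,500 events in the last gate, or collect 30,000 live CD45+ singlets if you prefer a fixed total.
6. Confirm that the monocyte gate reached its target before discarding the tube. If it is short, run more of the remaining sample.

Report the result as the monocyte frequency of the starting PBMC. If you later need the composition of the labeled harvest, that will require its own measurement and its own event budget.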